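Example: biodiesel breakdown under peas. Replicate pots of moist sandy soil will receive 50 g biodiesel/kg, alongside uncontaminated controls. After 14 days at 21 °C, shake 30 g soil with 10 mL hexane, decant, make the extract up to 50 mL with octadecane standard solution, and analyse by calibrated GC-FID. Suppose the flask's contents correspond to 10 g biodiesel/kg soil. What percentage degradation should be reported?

Your numbers suggest that 40 of the original 50 g/kg has gone, but consider the journey of a methyl ester molecule that survives the fortnight. It is barely volatile or water-soluble, so it probably stays in the pot, in an oily film among wet grains. When hexane arrives, water shields some of those films and the molecule may never meet the solvent. Sand binds esters fairly weakly, so true adsorption is probably a smaller loss than this poor contact.

Even if the molecule dissolves, it still has to leave during decanting. Thirty grams of sandy soil has roughly 7 to 8 mL of pore space, only partly filled with water, and you add just 10 mL of hexane. As a rough estimate, a third to a half of the solvent could remain behind, carrying its share of fuel. The octadecane joins only afterwards, so it corrects for injection variation but none of these losses. Uncontaminated controls reveal background, but cannot measure recovery either.

This is enough to change the result substantially. At 50% recovery, your reading would mean that 20 g/kg remained and 60% had disappeared. At 30% recovery, only about 33% would have disappeared.

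You cannot report a degradation percentage from this measurement, and 80% is very likely an overestimate. Report only that 20% of the applied fuel was recovered. Measure recovery from freshly dosed soil at the same moisture, including a level near the expected residue. Dry samples with sodium sulfate, add a surrogate ester before extraction, and pool several larger extractions. Sterile dosed soil held for 14 days will then help separate biological breakdown from ageing and abiotic loss.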